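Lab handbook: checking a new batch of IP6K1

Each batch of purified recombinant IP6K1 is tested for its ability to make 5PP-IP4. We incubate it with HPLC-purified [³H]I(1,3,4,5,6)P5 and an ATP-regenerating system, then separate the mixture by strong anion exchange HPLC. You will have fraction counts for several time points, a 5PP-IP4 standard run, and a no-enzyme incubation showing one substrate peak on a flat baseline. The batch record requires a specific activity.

Integrate the whole product peak and treat it as 5PP-IP4.

That reading would overestimate the compound in extracts of inositol-labeled cells. There, an unidentified species appears to share its position, and cells lacking all IP6 kinases are needed to estimate the kinase-dependent portion. In this assay, all the label comes from one purified substrate, and the no-enzyme trace is flat where the product elutes. No labeled cellular metabolites are present, so the ordinary calculation applies.

1. Locate the product using the standard run on the same gradient. Retention times drift as a column ages, so an old fraction number is unreliable.
2. Set integration limits around the substrate and product, and apply them consistently. Changing the limits between samples can distort the time course.
3. Subtract counter background from every fraction. Background matters most at early times, when there is little product.
4. Divide the product counts by the total counts recovered in that run. This gives the fraction converted and compensates for differences in injection volume.
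5. Multiply that fraction by the starting amount of substrate, including any unlabeled carrier. The tritium stays on the inositol ring, so substrate and product have the same radioactivity per mole.
6. Plot the amount of product against time and fit the early, linear portion. Later points understate the rate as substrate runs down. If the plot curves from the start, repeat with less enzyme.
7. Divide the slope by the mass of enzyme in the reaction. Express the result in nanomoles per minute per milligram so that batches of different concentration can be compared.
8. Record the temperature, buffer and substrate concentrations, because the rate depends on them. File the no-enzyme trace with the result, since it shows that the product counts required the enzyme.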